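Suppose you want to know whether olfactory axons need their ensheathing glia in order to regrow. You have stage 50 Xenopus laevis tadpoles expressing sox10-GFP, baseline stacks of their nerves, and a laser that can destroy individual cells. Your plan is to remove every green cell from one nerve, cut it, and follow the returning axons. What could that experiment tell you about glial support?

It could tell you very little, because you would probably leave the sheath standing. The green cells in this nerve are few, round, and mostly superficial, and we do not know their identity. Boosting GFP with an antibody gives the same picture. Stain for vimentin, however, and you see some 300 spindle-shaped cells throughout the nerve, wrapping its axon bundles. Normal regrowth could thus persuade you that glia are dispensable when you had never removed them.

So map your targets first. In siblings, trace axons by nasal dextran electroporation, wait about three days, and fix for an hour. Take 300 µm horizontal slices through two nights in vimentin antibody, at 1:250 and 4°C, and stain the nuclei. Look for rings of processes around axons in cross-sections along the nerve. Those cells are your putative glia, and any claim of removal must show that they are gone.

Remember that vimentin may catch fibroblasts too, and that not every lab sees the same pattern. Check both labels in your own tadpoles before switching on the laser.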